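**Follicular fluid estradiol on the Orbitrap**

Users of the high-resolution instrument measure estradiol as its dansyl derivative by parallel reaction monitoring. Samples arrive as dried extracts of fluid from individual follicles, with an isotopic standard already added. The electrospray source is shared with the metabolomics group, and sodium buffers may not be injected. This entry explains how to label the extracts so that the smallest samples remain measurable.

Most people replace carbonate with 4-dimethylaminopyridine (DMAP), which forfeits around a third of the dansyl product and more than half with pyridine-3-sulfonyl chloride.

1. Choose quinuclidine in acetonitrile instead, because it should equal carbonate's yield.
2. Include sufficient free base to absorb the liberated HCl, and begin with 15 minutes at 60 °C to drive labeling.
3. Verify raw product areas against equivalent carbonate reactions, both desalted identically, because the recommendation is not widely tested and isotope ratios mask losses.
4. Select bases separately for other labels, because DMAP is effective with the activated aryl fluoride MPDNP-F.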